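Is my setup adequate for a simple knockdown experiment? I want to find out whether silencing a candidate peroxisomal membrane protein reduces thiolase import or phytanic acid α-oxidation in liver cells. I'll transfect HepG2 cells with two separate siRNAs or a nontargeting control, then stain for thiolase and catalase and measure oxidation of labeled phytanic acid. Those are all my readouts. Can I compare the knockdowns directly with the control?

Yes. The baseline would be a concern in IHH hepatocytes, where at least one stock lacks PEX7 and is deficient in both functions despite punctate catalase. You're using HepG2 cells, which import thiolase and α-oxidize phytanic acid. They can be very low in plasmalogens, but none of your readouts involves ether lipids.

Confirm the knockdown, score the fraction of cells with punctate thiolase, and normalize oxidation to cell protein. Go ahead and compare each siRNA with the nontargeting control across independent transfections.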